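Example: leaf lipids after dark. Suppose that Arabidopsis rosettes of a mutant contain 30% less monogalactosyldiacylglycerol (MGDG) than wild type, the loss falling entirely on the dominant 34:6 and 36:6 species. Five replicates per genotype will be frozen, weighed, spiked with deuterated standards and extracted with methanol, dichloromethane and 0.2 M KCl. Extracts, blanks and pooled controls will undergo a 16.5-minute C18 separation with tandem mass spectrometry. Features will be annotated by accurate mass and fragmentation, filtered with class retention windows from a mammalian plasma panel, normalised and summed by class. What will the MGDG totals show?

A C18 column separates lipids largely by their acyl chains. Additional carbons delay elution, while each double bond brings it forward. A class therefore has no single retention time, and a class window is valid only for the range of species used to define it.

That makes the source of these windows important. Plasma contains very little MGDG, whereas leaf MGDG is dominated by 34:6 (18:3/16:3) and 36:6 (18:3/18:3). A plasma panel may have no MGDG window at all. If it has one, it probably rests on a standard or a few more saturated species, and the two hexaunsaturated lipids could elute roughly a minute or more ahead of those. Unless the window is unusually generous, they will be detected, correctly annotated and then discarded.

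The MGDG totals will therefore probably be far too low and about equal in the two genotypes, because the entire 30% deficit lies in the rejected species. If classes without a window are dropped, MGDG will be absent altogether. Deuterated standards cannot restore deleted features, and the pooled controls will still look reproducible because they suffer the same filtering.

The windows should be reset using a plant MGDG standard or fragmentation-confirmed species in the pooled leaf extract, checking that 34:6 and 36:6 survive and dominate the wild-type sum. Reprocessing the same raw files should then show the mutant at about 70% of wild type.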